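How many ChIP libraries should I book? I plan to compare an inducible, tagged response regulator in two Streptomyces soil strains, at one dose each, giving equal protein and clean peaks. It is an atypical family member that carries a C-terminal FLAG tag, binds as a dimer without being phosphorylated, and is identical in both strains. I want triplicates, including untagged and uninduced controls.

Best answer: The count depends on whether matching abundance is enough. It may not be when a protein needs activating, since strains can activate it unequally. With conventional response regulators, phosphorylation can differ around fivefold and conceal sites in either strain. The evidence across labs is mixed, so with those you would check by measuring phosphorylation and running two doses.

That problem requires binding to depend on phosphorylation, however, and your protein binds without it. Your single matched dose is appropriate.

Book 18 ChIP libraries: two strains, each with induced, uninduced and untagged samples, in triplicate. Add your usual input libraries. Process one replicate of all six conditions together, so that strain isn't confounded with day, then use common thresholds and compare enrichment at each site.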